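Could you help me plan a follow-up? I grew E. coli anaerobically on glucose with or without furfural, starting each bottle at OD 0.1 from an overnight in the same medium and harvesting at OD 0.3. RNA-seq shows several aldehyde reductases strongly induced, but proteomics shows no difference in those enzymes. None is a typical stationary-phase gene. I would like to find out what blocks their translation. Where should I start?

Start with your untreated overnight. A third of the harvested biomass came from the inoculum (0.1/0.3). Stationary controls can accumulate acetaldehyde and induce these very reductases, while treated overnights clear the furfural and relax. Your control may therefore have inherited more enzyme, hiding real induction. Neither matching the media nor lacking stationary-phase genes excludes this.

The explanation is only plausible until checked, so measure the reductases in both overnights separately. Then repeat from exponential precultures, allowing about eight doublings overall. If protein ratios approach mRNA ratios, you need no translational block.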